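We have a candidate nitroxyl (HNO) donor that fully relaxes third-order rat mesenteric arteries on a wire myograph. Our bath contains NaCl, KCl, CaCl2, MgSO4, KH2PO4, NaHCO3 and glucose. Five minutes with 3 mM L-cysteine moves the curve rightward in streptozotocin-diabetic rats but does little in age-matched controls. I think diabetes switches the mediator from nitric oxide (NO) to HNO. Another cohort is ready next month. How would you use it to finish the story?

Use the cohort to establish whether your assay can detect HNO in the controls. Your recipe has no metal chelator. In such buffer, 3 mM cysteine can barely affect a known HNO donor in healthy mesenteric arteries, even when added minutes earlier, while shifting its curve severalfold in diabetic ones. Your pattern could therefore arise with no change of mediator. EDTA restores the inhibition, probably by stopping trace copper from oxidising HNO to NO, although that explanation is unproven.

1. Put EDTA in all the buffer, starting at the conventional 26 µM.
2. Record full curves to your candidate and the HNO donor Angeli's salt in parallel, each alone and after five minutes with 3 mM cysteine.
3. Do this in both healthy and diabetic arteries, since neither validates the other. The EDTA evidence covers only one donor in this vessel, and metal contamination varies, so let Angeli's salt confirm that your concentration suffices.
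4. Probe for NO with 100 µM hydroxocobalamin, given 15 minutes ahead. It should shift the NO donor DEA/NO roughly four- to eightfold. Resistance to hydroxocobalamin does not validate the cysteine test, and ODQ cannot distinguish the species because it inhibits responses to both.
5. Calculate ΔpEC50 as control pEC50 minus pEC50 with scavenger, and the fold shift as 10^ΔpEC50. Give confidence intervals for ΔpEC50 and the change in maximal relaxation. Either lost potency or a reduced maximum counts as inhibition.

If cysteine inhibits both agents, HNO involvement is supported. It is not proved, because cysteine can also inhibit sulfide donors. If only Angeli's salt is inhibited, that argues against extracellular HNO from your candidate. If neither is, the assay has failed in that group.

Meanwhile, describe your existing healthy-artery result as inconclusive and give the buffer recipe alongside it.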